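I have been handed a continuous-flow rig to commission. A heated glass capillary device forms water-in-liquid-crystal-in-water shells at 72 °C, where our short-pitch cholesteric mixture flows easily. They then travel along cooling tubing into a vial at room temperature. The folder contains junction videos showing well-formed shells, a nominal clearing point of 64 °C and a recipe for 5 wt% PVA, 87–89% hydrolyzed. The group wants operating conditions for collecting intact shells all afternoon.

There is no hot stage here, but every shell still has a thermal history. It forms isotropic and turns cholesteric somewhere in the tubing. With 80–89% hydrolyzed PVA at this concentration, that transition can destroy shells within seconds. Good junction videos therefore say little about what reaches the vial.

First, I will measure the actual clearing onset and ask whether we must work above it. If the mixture can be pumped while cholesteric, I can run comfortably below clearing with the existing PVA. That is also the route to uniform reflection, after annealing. Shells cooled from isotropic develop a disordered fan texture that relaxes very slowly.

Second, if hot production is necessary, I will replace the PVA in both aqueous feeds with a grade of at least 98% hydrolysis. This is the decisive change. Either 98% at 13–23 kg/mol or 99+% at 85–124 kg/mol is suitable at 5 wt%, dissolved at about 90–95 °C. A longer-chain version of our present grade would not help. Acetate groups may enter the isotropic liquid and be expelled as it orders, leaving bare interface, but that explanation is untested.

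Third, I will send a small batch along the complete path. Before starting, I will aim a camera through crossed polarizers at the stretch where order returns. Birefringence should rise evenly over each shell. Separate, intensely birefringent patches would warn of failure.

Fourth, I will divide the number of intact shells in the cooled vial by the number formed. If shells break at the transition, I will check both feeds and move to the higher hydrolysis before altering the cooling rate.

I need that check because the evidence is only qualitative and covers one mixture family. Other liquid crystals or 1 wt% PVA may suffer less, and surviving one passage does not establish that the shells can be cycled again.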